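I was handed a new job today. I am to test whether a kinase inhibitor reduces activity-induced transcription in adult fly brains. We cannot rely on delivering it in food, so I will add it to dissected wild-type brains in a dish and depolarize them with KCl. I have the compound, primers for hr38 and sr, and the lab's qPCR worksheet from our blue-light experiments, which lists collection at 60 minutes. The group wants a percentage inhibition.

Activity genes come on more slowly in KCl-treated fly brains than after optogenetic firing, so I cannot borrow the worksheet's hour. At that time I would expect hr38 to be up only two- to threefold, amid a response made up mostly of stress genes. Since the cycle shift is log2(fold change), a drug that halved that increase would move Ct by only about half a cycle. I could easily miss it.

I will collect at 90 minutes instead, keeping the brains in 90 mM KCl throughout and lysing them straight away. I must cut the NaCl by the amount of KCl added. Both drug and vehicle need their own 90-minute normal-saline controls, and I will take fresh brains to track incubation stress.

Ninety minutes is only a thinly supported starting point, and the response may still be climbing. I will first run vehicle alone at 60, 90 and 120 minutes, with a heat-shock marker alongside hr38. I will calculate inhibition only once vehicle induction stands well above my replicate noise.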